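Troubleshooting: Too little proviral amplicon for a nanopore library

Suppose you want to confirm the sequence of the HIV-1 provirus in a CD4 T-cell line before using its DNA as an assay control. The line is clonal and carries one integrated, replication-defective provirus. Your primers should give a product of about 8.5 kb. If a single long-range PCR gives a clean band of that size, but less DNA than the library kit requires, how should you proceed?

Optimize the ordinary PCR and pool replicate reactions.

A more elaborate schedule is useful for donor samples, where rare proviruses of many lengths share a tube and each needs its own sequence. Those are pre-amplified, tagged, and taken through four ten-cycle rounds with cleanups, which supplies enough DNA while keeping long products. Your line has the same single provirus in every cell. Template is plentiful, there is no population of shorter proviruses to compete with it, and all reads can contribute to one consensus.

1. Measure the genomic DNA with a fluorescent dye assay. Absorbance can overstate the concentration and lead you to add too little.
2. Check its integrity on a gel. If it is sheared, extract fresh DNA gently, because a broken template cannot give the whole amplicon.
3. Set up a long-range PCR with the manufacturer's recommended input and a no-template control. With LongAmp Taq, allow about 50 seconds per kilobase at 65°C, so eight minutes is sufficient.
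4. Run about 30 cycles in one continuous program. If the band remains faint, use an annealing gradient and choose the temperature that gives the strongest clean product.
5. Repeat those conditions in enough tubes to meet the kit's input requirement, allowing for cleanup losses. Pooling also dilutes any early polymerase error confined to one tube.
6. Confirm on a gel that the reactions contain the 8.5 kb band and that the control is blank. Replace the reagents and repeat if the control is positive.
7. Combine the reactions, purify once with beads, and measure the yield. A single clean band needs no gel extraction.
8. Prepare a standard amplicon library, sequence it, and build one consensus from reads spanning the product.

Compare that consensus with the line's documented sequence. If they agree, use the DNA as your control. If they differ, check the differing positions by Sanger sequencing and record the confirmed sequence.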